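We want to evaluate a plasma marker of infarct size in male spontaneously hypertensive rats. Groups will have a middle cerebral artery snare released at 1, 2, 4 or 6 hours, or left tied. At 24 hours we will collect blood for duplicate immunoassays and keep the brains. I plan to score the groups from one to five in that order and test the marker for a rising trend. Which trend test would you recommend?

Before choosing a test, look at what the scores assume. They substitute the length of an insult for the damage done, with the unrelieved condition at the top. That ordering fails wherever relief can itself injure, because a late rescue then carries both the original damage and an extra cost.

Your 6-hour animals may therefore have larger infarcts than those scored above them. A marker that tracks volume faithfully would climb, flatten, peak at the fourth score and fall at the fifth. The trend would be weakened, and you might reject the marker for being accurate.

In this model, permanent occlusion does not necessarily give the biggest lesion. Release at 2 or 4 hours gives about the same volume as leaving the snare tied, whereas release at 6 hours can give roughly 50 percent more. Not every laboratory finds this, so compare your own 6-hour and permanent groups.

Drop the scores and measure each brain. Subtract the surviving ipsilateral area from the contralateral hemisphere area, multiply by slice thickness, and sum across slices. Record swelling separately, since residual edema may contribute. Then regress marker concentration on measured volume, keeping group as an unordered label so that late release is free to come out highest.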